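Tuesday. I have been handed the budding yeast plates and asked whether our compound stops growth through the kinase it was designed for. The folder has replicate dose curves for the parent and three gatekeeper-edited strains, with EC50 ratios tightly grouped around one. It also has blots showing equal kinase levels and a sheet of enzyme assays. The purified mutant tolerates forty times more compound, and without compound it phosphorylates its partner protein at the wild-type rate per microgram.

Can I take the missing shift at face value? I couldn't if the edit had weakened the kinase, because the yeast might then depend on a second kinase that the compound also blocks, hiding any protection. But this mutant phosphorylates a separate protein at full speed and is present in normal amounts, so there is no shortfall to cover. I'll calculate EC50(mutant)/EC50(parent) with its confidence interval as usual and report that something other than the intended kinase probably limits growth at these doses.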